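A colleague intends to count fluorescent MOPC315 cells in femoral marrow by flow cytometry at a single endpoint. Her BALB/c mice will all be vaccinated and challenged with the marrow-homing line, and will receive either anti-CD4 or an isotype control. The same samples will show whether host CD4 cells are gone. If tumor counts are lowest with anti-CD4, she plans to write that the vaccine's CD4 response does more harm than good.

That conclusion would outrun the design. Anti-CD4 appears to curb this myeloma in vaccinated BALB/c mice, perhaps by acting on the tumor, perhaps by removing regulatory T cells. If that effect outweighed the loss of protection, helpful cells would look harmful, even with perfect depletion and a matched isotype.

She should add unvaccinated, challenged groups given each antibody, dosed and harvested alongside the others. If anti-CD4 lowers their tumor counts, she should try splitting T cells from vaccinated donors, sorting CD4 cells out of one portion, and transferring the portions into separate naive mice before challenge without antibody.

Is this certain to settle the matter? She can rely on lower counts in the unvaccinated comparison as evidence of an effect that could hide lost protection, although the comparison is blind to effects that require vaccination. The transfer is only worth a try, since its success in this setting isn't established, and it should start with a few mice. I recommend proceeding with the added groups and withholding judgment on CD4 cells until an offset is ruled out.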